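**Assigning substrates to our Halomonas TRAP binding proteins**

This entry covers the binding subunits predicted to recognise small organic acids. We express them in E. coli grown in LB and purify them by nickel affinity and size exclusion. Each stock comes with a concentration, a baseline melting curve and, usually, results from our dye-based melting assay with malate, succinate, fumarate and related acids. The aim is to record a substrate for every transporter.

1. **Dialyse each stock against four changes of strongly stirred buffer.** Host acids can remain bound through both columns, and rebinding makes a single bath unreliable.
2. **Repeat the acid plate before recording any negative.** Use 20–40 µM protein and 1–2 mM compounds. Excess compound does not replace step 1, because an acid that did nothing beforehand can now add about 10 °C.
3. **Include undialysed stock.** We do not know how common carryover is, and a lowered baseline after dialysis supports ligand removal.
4. **Refold unresponsive proteins.** Use 6 M guanidine hydrochloride to release stubborn ligands, dialyse twice, filter and rescreen. Require a cooperative melt, which indicates folding but cannot prove an empty site.
5. **Take shifts of about 2 °C or more to calorimetry, along with related acids.** Shift size ranks affinity poorly. If stoichiometry is well below one, strip further and see whether it rises.
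6. **Try other compound classes last.** Continued silence could mean an untested ligand, persistent occupancy or faulty refolding.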